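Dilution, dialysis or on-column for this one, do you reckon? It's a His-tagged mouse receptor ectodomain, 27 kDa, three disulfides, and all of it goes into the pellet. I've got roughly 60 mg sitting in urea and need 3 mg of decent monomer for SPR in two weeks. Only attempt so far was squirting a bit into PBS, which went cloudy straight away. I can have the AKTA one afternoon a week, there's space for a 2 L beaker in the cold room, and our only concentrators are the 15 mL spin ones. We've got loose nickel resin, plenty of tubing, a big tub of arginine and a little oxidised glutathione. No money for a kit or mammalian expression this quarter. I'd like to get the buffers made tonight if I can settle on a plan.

I'd dilute into arginine with a redox pair, then use your nickel resin to concentrate it. You only need 5% recovery, and clouding in PBS doesn't mean it won't fold. Direct dialysis is more prone to aggregation, so keep on-column refolding as your fallback.

1. Tonight, make and chill 1 L of 50 mM Tris, 0.5 M arginine and 1 mM EDTA, pH 8.2 when cold. Free-base arginine takes the pH above 10 and needs plenty of HCl, so if that's what you have, save 10 mL untitrated for the trials below. Also make a 10x stock for dialysis into 20 mM Tris, 150 mM NaCl, pH 8.

2. Tomorrow, reduce 25 mg of protein, at about 2 to 5 mg/mL, with 5 mM DTT for an hour at room temperature. Freeze the rest.

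3. Add 0.5 mM oxidised glutathione (about 150 mg) to 500 mL of refolding buffer, plus 2 mM reduced glutathione or cysteine. If you have neither, use 1 mM oxidised and bring total DTT, including carryover, to 0.5 mM to generate the reduced partner.

4. Drip the protein in with stirring, in three portions a few hours apart, then leave it covered in the cold for 48 hours.

5. Dialyse against your 2 L beaker's worth of buffer, changing it five or six times over three days, since arginine and EDTA interfere with nickel binding.

6. Spin out any precipitate, batch bind to 2 mL of resin, wash with 20 mM imidazole and elute with 300 mM. The eluate will fit one spin concentrator.

7. Book the AKTA for about day seven and run gel filtration into SPR buffer, ideally on Superdex 75. Check the monomer on a non-reducing gel and confirm binding with a known ligand.

Alongside, set up 1 mL trials varying arginine, pH and redox ratio, so you can start a second batch in time for week two. Include the untitrated buffer, since the alkalinity may itself help prevent aggregation, though many proteins don't need it. Keep that trial cold and to one night, as high pH can damage protein, and compare monomer and binding back at pH 8. Cloudiness calls for less protein or more arginine, while disulfide-linked ladders call for more reduced thiol. If everything precipitates, bind the remainder to resin in urea and step the urea down by gravity with glutathione present.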